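Dear student,

Anyone weighing single cells would suppose that faster mass gain means faster biosynthesis. On entering mitosis, though, animal cells swell, and ions probably come in with the water and add weight. Protein synthesis may rise as well, making the exaggerated figure believable. A measure of everything inside an object overstates any one ingredient. Now to your plan.

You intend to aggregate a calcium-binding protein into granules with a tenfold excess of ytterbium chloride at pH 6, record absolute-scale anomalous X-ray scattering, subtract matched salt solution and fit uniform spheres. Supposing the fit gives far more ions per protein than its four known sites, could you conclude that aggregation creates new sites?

Your measurement also takes in everything inside. The granule is your cell, bound ytterbium your biosynthesis, and any accumulated salt your incoming ions. The background solution wouldn't cancel that accumulation, so your new sites could be imaginary.

With peptide granules, a uniform-sphere fit can exaggerate binding about tenfold, probably by counting such salt as bound. For your protein this is only a suspicion. Test it by refitting with a protein–ytterbium phase, a separate YbCl₃ phase and water, taking stoichiometry from the first alone. That split won't be unique, so measure metal and protein in washed pellets too, and claim extra sites only if both ratios clearly exceed four.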